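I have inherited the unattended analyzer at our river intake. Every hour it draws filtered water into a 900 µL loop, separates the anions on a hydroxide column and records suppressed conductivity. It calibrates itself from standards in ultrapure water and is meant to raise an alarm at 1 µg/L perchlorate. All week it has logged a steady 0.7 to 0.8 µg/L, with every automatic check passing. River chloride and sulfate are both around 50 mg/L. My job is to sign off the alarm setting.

I should set the alarm from recovery measured in river-like water. I will spike a perchlorate-free match at 1 µg/L, run it through this loop and divide its response by an equal ultrapure standard's. The provisional alarm reading is that fraction times 1 µg/L. Ordinary salts can hide a third to a half of the signal under their tail, more with larger loops and less perchlorate, while clean checks still pass. Experience elsewhere is mixed, hence my own test. This week's steady readings may already be exceedances, so I will send samples for mass spectrometry.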